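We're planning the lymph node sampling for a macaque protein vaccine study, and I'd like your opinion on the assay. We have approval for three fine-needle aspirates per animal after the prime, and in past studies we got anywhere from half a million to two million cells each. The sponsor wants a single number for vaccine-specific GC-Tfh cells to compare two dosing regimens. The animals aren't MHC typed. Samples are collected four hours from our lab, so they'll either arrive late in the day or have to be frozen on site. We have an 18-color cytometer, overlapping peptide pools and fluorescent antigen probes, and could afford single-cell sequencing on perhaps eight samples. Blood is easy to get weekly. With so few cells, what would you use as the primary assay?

I'd use an activation-induced marker (AIM) assay on fresh cells. It needs no MHC typing and detects GC-Tfh cells much better than cytokine staining, since they make so little cytokine.

1. Ship aspirates in cold complete medium and start cultures that evening. Overnight stimulation suits the late arrival and avoids freezing losses.

2. Stain about a fifth ex vivo for total GC-Tfh cells and probe-binding GC B cells, with the antigen in two colors.

3. Split the rest equally between peptide pool, at 1 to 2 µg/mL per peptide, and matched DMSO, for about 18 hours in round-bottom wells. Add an SEB control only when cells allow.

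4. Gate live CD4 T cells that are CXCR5hi PD-1hi, and measure OX40 with CD25, including 4-1BB as a supporting marker. GC-Tfh cells express some OX40 at baseline, so the DMSO well is essential.

5. Give the sponsor background-subtracted AIM-positive GC-Tfh cells as a percentage of total CD4 T cells, at one prespecified time point. That captures both response size and specificity, whereas counts per aspirate largely reflect sampling.

Event numbers are the main limitation. Half a million cells leaves 200,000 per well, and at 30% CD4 T cells with 2% of those GC-Tfh, that is only 1,200 cells before culture losses. Agree on a minimum count beforehand, perhaps 500 GC-Tfh cells per well, and name total GC-Tfh frequency as the fallback, supported by probe-binding GC B cells.

For a bolus prime, I'd sample around weeks 2, 4 and 7, shifting later if either regimen involves extended dosing. Pool both sides if immunization is bilateral and your approval allows it. Rehearse the shipment and assay on spare immunized node material first. If evening setup proves unreliable, freeze everything and batch it, accepting more unevaluable samples.

Weekly blood AIM is useful for kinetics but cannot substitute for the node. Eight sequencing samples won't support the regimen comparison, so save those for clonotype follow-up.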